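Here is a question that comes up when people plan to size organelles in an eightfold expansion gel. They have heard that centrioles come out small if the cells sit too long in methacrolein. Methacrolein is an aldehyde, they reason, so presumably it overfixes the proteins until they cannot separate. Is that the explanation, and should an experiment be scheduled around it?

Yes, schedule around it, although nobody has pinned down the cause. Overfixation is one candidate. Another is that extra anchors crosslink the gel locally.

The effect itself is clear in at least one kind of cultured human cell. In a 12% dimethylacrylamide gel with urea/SDS denaturation, centriole expansion peaks at 7–10 minutes of anchoring. Wait 20 minutes and you lose about 15% of the diameter. Wait 3 hours and you lose a third. You are then dividing by eight for something that grew about fivefold.

Could different denaturation undo that? We don't know. What it does fix is the deficit of about 12% left after brief anchoring. For that, use 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8, for 1.5 hours at 85 °C. Then confirm a known size, such as the roughly 193 nm distal acetylated-tubulin ring.

Whichever explanation you favor, give your coverslips a separate bath of 0.1% methacrolein at 37 °C before gelation, and take them out at 8 minutes.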